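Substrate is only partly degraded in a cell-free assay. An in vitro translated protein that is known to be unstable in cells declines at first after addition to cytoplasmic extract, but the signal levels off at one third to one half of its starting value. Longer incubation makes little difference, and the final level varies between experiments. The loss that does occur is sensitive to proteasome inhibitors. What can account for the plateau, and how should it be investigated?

The likeliest explanation is that part of the translated protein cannot be recognized, because it is misfolded, aggregated or bound to a partner. The other main possibility is that the extract loses activity before the reaction finishes.

To distinguish them, split a reaction at the plateau. Give one portion fresh labeled substrate, another an equal volume of fresh extract, and a third buffer, then follow them for an hour, correcting for dilution. If the old extract degrades new substrate but fresh extract cannot clear the remainder, the substrate is resistant. The opposite result means the extract has run down.

The causes and fixes, in order of likelihood, are these:

1. Some substrate is resistant. Use a fresh translation, spin it at about 100,000 g for 20 minutes, and assay the supernatant. Try translating at 25 °C to improve folding. If recognition requires phosphorylation, see whether the survivor is the unshifted form and, if so, add the kinase. In mitotic egg extract, a survivor in the slowest band may instead be protected by hyperphosphorylation, which reticulocyte lysate kinases can hasten by phosphorylating it during translation. This may not apply to your protein, so compare untreated translation with a portion given bead-bound alkaline phosphatase for 30 minutes at 37 °C, passing both through desalting spin columns so that no beads reach the extract. Keep the treatment only if it lowers the plateau.
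2. The extract runs down. Supply 1 mM ATP, 10 mM creatine phosphate, 0.1 mg/mL creatine kinase and 0.5 to 1 mg/mL ubiquitin. Keep the extract concentrated and the translation at 10% of the volume or less. For a cell cycle substrate, confirm that the extract holds its state throughout.
3. Synthesis continues. The translation brings mRNA and labeled methionine with it, so new protein can offset the loss. Add 100 µg/mL cycloheximide, which is worth including from the start.
4. Background inflates the remainder. Run a no-template translation to look for a comigrating band, and quantify unsaturated images with local background subtraction.

Include a known substrate of the same pathway if you can, since its complete loss points to your protein as the problem. If the plateau persists, try wheat germ translation, though it may be just as variable, or move the tag. You can also work with it by sampling densely early on, fitting an exponential decay with a floor, and reporting rate and degradable fraction separately.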